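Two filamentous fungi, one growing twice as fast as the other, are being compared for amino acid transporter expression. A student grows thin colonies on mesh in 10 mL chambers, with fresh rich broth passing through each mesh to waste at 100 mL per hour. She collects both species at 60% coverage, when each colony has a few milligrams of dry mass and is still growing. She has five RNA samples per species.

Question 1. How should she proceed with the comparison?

She should sequence the samples and compare the species as planned. Matching coverage and confirming active growth is a reasonable way to stage these colonies. She can match orthologs, normalize the counts, and test for differential expression, treating each chamber as a replicate.

Question 2. When would harvesting by colony size give a misleading answer?

It can mislead in batch culture, where a mat draws down a fixed supply. In shallow, still broth, free amino acids can be half consumed while most of the surface is bare, and mass can go on increasing after they are exhausted. Because species react differently to that shortage, equal size does not ensure a fair comparison. Such cultures need to be staged by the amino acids remaining in their spent broth.

Question 3. Which detail settles the matter here?

The flow replaces each chamber's broth ten times an hour, delivering nutrients far faster than a few milligrams of thin mycelium can consume them. Both species therefore experience essentially fresh medium until collection. She has no reason to regrow smaller colonies or screen her samples for depletion.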